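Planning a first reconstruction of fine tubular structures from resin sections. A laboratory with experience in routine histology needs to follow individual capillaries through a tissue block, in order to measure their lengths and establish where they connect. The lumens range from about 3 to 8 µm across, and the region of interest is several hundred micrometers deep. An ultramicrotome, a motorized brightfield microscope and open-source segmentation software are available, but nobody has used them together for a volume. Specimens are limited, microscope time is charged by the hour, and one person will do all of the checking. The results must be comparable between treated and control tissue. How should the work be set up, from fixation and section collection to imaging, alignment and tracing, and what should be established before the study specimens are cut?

I would use serial 1 µm epoxy sections stained with toluidine blue, and take one spare specimen through to final measurements before cutting study tissue.

Perfuse at a consistent, near physiological pressure with buffered 2% paraformaldehyde and 2.5% glutaraldehyde, since collapsed capillaries are very hard to follow. If only immersion is possible, keep pieces under 1 mm thick. Postfix in 1% osmium tetroxide and embed treated and control tissue together.

Trim an asymmetric face about 1 mm wide and cut ribbons with a histology diamond knife. A little contact cement on the leading side of the block holds ribbons together. Keep every section, record losses and check the true thickness, because it scales all depth measurements.

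Image at about 0.25 to 0.5 µm per pixel with fixed illumination, flat-field correction and 10% tile overlap. Align rigidly in Fiji's TrakEM2, adding only gentle elastic correction, as strong warping can straighten real curves. Lengths and connections need only centerlines, so try manual skeleton tracing before investing in segmentation. Check every junction and blind ending against the images.

For the pilot, image about 100 consecutive sections, then retrace using every second one. Accept that saving only if connections survive and lengths agree within a preset limit, such as 5%. Record microscope and checking hours, and repeat some tracing blind to measure your checker's consistency. Use these figures to choose an affordable volume, favoring more animals over larger stacks because the animal is the replicate.

Before the study, fix the rules for random region selection, smoothing, gaps and vessels leaving the volume, and code the specimens. Report length and junctions per volume, since long segments are disproportionately cut off by the boundaries. If the pilot proves too laborious, confocal imaging of lectin-labeled, cleared tissue is the best alternative, but that choice must precede fixation.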